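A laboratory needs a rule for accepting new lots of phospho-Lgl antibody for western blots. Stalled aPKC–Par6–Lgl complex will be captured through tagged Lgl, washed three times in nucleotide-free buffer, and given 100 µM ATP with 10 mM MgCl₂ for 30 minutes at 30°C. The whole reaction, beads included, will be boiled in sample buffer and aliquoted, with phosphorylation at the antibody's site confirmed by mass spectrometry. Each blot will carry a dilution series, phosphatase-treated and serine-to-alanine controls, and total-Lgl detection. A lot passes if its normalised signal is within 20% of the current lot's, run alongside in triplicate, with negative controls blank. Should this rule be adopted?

A reference for comparing antibody lots must contain the correct phosphorylated epitope and be the same from lane to lane. The stalled complex raises a question about the first requirement, since aPKC–Par6 can hold Lgl in a partly phosphorylated state, and adding ATP need not drive every site to completion. Complete phosphorylation is unnecessary here, however. Mass spectrometry will confirm modification at the antibody's site, and both lots will see the same material, so partial occupancy affects them equally.

The nucleotide-free washes might remove some kinase, but any loss severe enough to leave the site unphosphorylated would be caught by that same confirmation. ATP might also loosen the complex or redistribute its components between beads and supernatant. That would matter if only one fraction were kept. Because capture is through Lgl and the whole reaction is boiled, the substrate is recovered whether or not the kinase lets go. Denaturation also stops kinase and phosphatase activity before aliquoting.

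The remaining concerns belong to the blot. Saturation could make unequal lots look alike, but the dilution series shows where the response is proportional. Loading and transfer differences are handled by total-Lgl normalisation. A lot that recognises unphosphorylated Lgl would give signal in the phosphatase-treated lane, while one that recognises phosphates outside the mutated site would be exposed by the serine-to-alanine control. Either would fail the requirement for blank negatives.

Variation between days and gradual ageing of the aliquots largely cancel because the current lot is run alongside the candidate. Even a later reference preparation with a different degree of phosphorylation would leave that paired comparison meaningful. Western blot noise could occasionally misclassify a lot close to the 20% boundary, but triplicates reduce that risk, and the tolerance is reasonable for routine reagent acceptance.

Each plausible failure is therefore either irrelevant to a comparison on identical material or detected by a control already included. The rule should be adopted as written.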